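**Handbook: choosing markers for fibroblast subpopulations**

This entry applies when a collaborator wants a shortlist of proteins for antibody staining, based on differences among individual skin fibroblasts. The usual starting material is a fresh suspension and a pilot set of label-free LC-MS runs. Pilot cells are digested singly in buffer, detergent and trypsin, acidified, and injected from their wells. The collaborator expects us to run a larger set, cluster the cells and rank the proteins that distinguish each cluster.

A protein can only be shortlisted if it is detected. The pilot recipe leaves cysteines oxidized or tied up in disulfides, so candidates with few other usable peptides may never reach the ranking. Correct this before scaling up. The amounts below are customary starting values.

1. **Confirm that the samples will stay acidic after digestion.** Any return to neutral or basic pH calls for alkylation. Projects on native disulfides must omit the reductant.
2. **Include 1 mM DTT in freshly made master mix, with no alkylation afterward.** This is the key step. It makes cysteine peptides identifiable without extra handling and may lengthen the protein list by several percent.
3. **Make the rest of the mix 100 mM TEAB (pH 8.5), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM.** The enzyme pair limits missed cleavages, and sparing use of detergent protects the LC.
4. **Deposit one cell per 1 µL and digest at 50 °C for two hours.** Guard against drying. Automate dispensing and incubation where possible, as this can substantially improve cleavage and depth.
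5. **Stop promptly with 3 µL of 0.5% TFA, keep cold and inject from the well.** A pH near 2 is what preserves the uncapped thiols. Avoid banking plates, because long-term stability has not been established.
6. **Clear fixed carbamidomethylation from the search.** These cysteines are unmodified, and the default would conceal them.
7. **Validate on one plate first.** The benefit has not been consistent across labs. Run size-matched cells at 0, 0.5, 1 and 2 mM DTT in randomized order. Disable match-between-runs and omit multi-cell references so that borrowed identifications cannot mask differences. Adopt the least DTT that saturates cysteine precursor counts with no penalty in totals or missed cleavages.
8. **Plot cysteine precursors against injection order before clustering.** A downward drift suggests reoxidation, which could be mistaken for differences between cells, so review pH and time in the queue. If they are absent throughout, revisit step 6 and then DTT freshness. Rank markers once these checks pass.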